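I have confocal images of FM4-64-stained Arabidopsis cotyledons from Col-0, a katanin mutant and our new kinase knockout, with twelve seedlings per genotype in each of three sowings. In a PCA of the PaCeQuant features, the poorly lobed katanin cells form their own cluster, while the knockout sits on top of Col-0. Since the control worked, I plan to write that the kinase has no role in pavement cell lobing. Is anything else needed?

Yes. Your control shows only that you can detect reduced lobing. PaCeQuant can lose large, deeply lobed cells, so a knockout with extra lobing could be represented mainly by its most ordinary cells. Testing individual features would inherit that bias.

1. Overlay the outlines on your images. Count missed or split cells per genotype and note their shapes.
2. Hide the genotype labels, draw a diagonal across each field, and trace every complete, in-focus cell touching it in ImageJ. Aim for 60 to 100 cells per genotype per sowing, spread across all twelve seedlings.
3. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Lower ratios generally mean more lobing.
4. Estimate knockout minus Col-0 with each method, using seedlings as replicates. Rely on the tracings if the estimates conflict or the lost cells are disproportionately lobed.

Report unchanged lobing only if the confidence interval from the tracings rules out a meaningful effect. Evidence for this bias is limited, and the knockout may really be normal, so let your tracings decide.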